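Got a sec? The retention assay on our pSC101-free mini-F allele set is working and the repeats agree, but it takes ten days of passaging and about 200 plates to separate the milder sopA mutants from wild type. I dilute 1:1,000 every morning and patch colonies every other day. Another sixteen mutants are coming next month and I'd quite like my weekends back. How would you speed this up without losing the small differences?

Try enlarging the differences, since keeping sopAB beside sopC can hide defects. Supply each sopAB allele from a lac promoter on a pSC101 vector to a sopC-only mini-F lacking ccd, selecting only for the supply vector. Start with a host lacking LacI in minimal glycerol, and adjust expression until wild type is fully stable. This can greatly amplify sopB defects but is less certain for sopA, so pilot two mild alleles and empty vector. It bypasses autoregulation and won't give natural loss rates, so measure your existing layout too.

For that, passage twice a day and stop patching.

1. Dilute 1:1,000 morning and evening, eight or nine hours apart. In LB at 37 °C, a healthy strain should give 20 generations a day, or 80 from Monday to Friday morning. Check that cultures regrow fully each time.
2. Use deep-well blocks and a multichannel, with 0.5 ml per well and fast shaking. Sixteen mutants, wild type and a null fit in one block in quadruplicate.
3. Plate only at the start and end, adding a 20-generation sample for severe or unknown alleles. Late samples carry most of the information about mild ones.
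4. Replica plate about 200 colonies with velvet onto antibiotic, then plain agar as a transfer control, and count from photographs. Comparing separate selective and plain spreads is too noisy here.
5. Freeze a glycerol copy daily, so you can revisit a time point or extend close pairs.

Run wild type and your mildest known mutant this way before the new set arrives, since less time in stationary phase can shift loss rates. If they barely separate, score more endpoint colonies.

If further batches are likely, adding GFP and reading by flow cytometry would remove nearly all the plates and repay the cloning.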